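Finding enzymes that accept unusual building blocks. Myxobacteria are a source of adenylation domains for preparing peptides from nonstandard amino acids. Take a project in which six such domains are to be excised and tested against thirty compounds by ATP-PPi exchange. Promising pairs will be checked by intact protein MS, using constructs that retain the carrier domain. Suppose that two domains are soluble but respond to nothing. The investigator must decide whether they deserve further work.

The evidence against these two domains comes entirely from an assay that labels ATP through the reverse reaction. A functional domain can give no exchange signal and still reveal its substrate by hydroxylamine trapping. This happens in vitro in a fungal glycine-activating module, so a myxobacterial blank should be treated as unresolved. Adenylation might not run backwards in such a domain, or exchange might be too slow for a short assay with little enzyme. Trapping should help either way, because it needs only the forward reaction. The adenylate becomes a hydroxamate, which forms a coloured iron complex.

1. For each compound, prepare 150 µL of 50 mM Tris, 30 mM MgCl2, 300 mM hydroxylamine and 10 mM substrate at pH 8.0.
2. Add 150 µL of 100 mM Tris, 20 mM ATP and 20 µM enzyme, also at pH 8.0. Incubate for 16 h at 30 °C.
3. Add 300 µL of 10% FeCl3·6H2O and 3.3% TCA in 0.7 M HCl. Centrifuge at 17,000g for 5 min, and read 200 µL at 540 nm against blanks.
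4. If nothing responds, repeat beside a known active domain and its substrate. A signal from that control alone is the reason to revisit the construct and panel.

Confirmation also needs care. Given excess substrate, the same fungal module attaches several residues within minutes, hiding the expected single-residue shift. A stand-alone bacterial adenylation domain in streptothricin biosynthesis also builds chains.

5. Incubate 100 µM holo protein with two equivalents each of amino acid and ATP for 10 min at 25 °C in magnesium-containing buffer. In the fungal module, this largely restores the single-residue shift, equal to the amino acid mass minus water.
6. Run a parallel sample with 1 mM amino acid and 5 mM ATP, because limiting substrate understates real chain building.

Keep both domains in the project, rescreen all thirty compounds by trapping, and take each hit through both loading conditions.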